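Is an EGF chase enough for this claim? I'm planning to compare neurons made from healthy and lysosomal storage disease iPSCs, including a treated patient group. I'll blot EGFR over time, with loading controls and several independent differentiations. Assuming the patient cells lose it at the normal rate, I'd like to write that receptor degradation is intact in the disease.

No, that design supports a statement about EGFR, however many replicates you add. MPS VII provides the counterexample. In 2D neurons derived from homozygous L176F iPSCs, EGFR goes down on schedule while the coxsackievirus and adenovirus receptor (CAR) stays put after stimulation. Giving β-glucuronidase corrects this. Other patients and disorders may behave differently, so look in your own model.

Blot both receptors in your healthy, patient and treated neurons, plus and minus ligand. Keep EGF for EGFR and use canine adenovirus type 2 fiber knob for CAR. Copy that pairing before trying substitutes, since receptor, ligand and entry route all differ between the assays. Don't swap in progenitors, which look normal even from that MPS VII patient.

A reasonable first attempt is a 15-minute, 4°C incubation at 200 ng/mL, then fresh 37°C medium. Take CAR at 0, 0.5 and 2 hours and EGFR at 0, 0.5, 4 and 24, retiming if healthy cells barely respond.

If CAR alone remains, report selective failure of ligand-induced loss. If both fall normally, put those two names in your sentence.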